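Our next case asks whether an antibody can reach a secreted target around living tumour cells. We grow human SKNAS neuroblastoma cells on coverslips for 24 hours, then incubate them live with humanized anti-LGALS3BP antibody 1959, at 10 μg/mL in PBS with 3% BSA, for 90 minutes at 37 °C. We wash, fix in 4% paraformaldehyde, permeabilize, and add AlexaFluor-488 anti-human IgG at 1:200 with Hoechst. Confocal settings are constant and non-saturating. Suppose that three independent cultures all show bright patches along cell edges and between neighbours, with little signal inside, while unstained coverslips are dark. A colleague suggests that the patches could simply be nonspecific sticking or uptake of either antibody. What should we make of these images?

The green signal reports wherever the secondary antibody ends up, so your dark unstained coverslips exclude only autofluorescence. The pattern tells us more. Nonspecific uptake over 90 minutes at 37 °C would put the primary in intracellular vesicles, and you see little inside. The secondary meets only fixed, permeabilized cells, so it cannot be actively taken up, and general stickiness should stain the interior too.

Could the primary stick outside without its target? Neuroblastoma cells are not expected to carry appreciable Fc receptors, and 10 μg/mL in 3% BSA followed by washing is a modest exposure. Without LGALS3BP, I would expect faint haze, a few vesicles and occasional bright dead cells. Consistently bright patches at edges and junctions would need substantial off-target affinity for a surface or matrix component, which is possible but less likely.

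The best reading is that 1959 reaches secreted LGALS3BP deposited around living cells, with little internalization. Because the primary was washed away before fixation, permeabilization cannot have created that access. A matched human IgG control with the same secondary would test your colleague's suggestion directly, and I would expect it to be dim. Formal proof of the target's identity would need loss of staining after LGALS3BP knockout.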